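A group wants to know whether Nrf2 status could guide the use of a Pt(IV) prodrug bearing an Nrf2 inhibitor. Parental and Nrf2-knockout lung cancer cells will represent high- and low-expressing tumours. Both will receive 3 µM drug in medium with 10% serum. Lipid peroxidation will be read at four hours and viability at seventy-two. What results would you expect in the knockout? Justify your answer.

Model answer. The obvious forecast is no target and hence no effect. However, this drug arrives in a latent form, and the deleted gene helps to sustain the reactions that convert it. When conversion slows, an early assay can miss an effect that a late one detects, because active drug goes on accumulating.

Here the conversion is reduction of Pt(IV), which may lag if Nrf2 loss lowers SLC7A11 and cystine supply. The knockout could show no extra peroxidation at four hours, yet lose even more viability than parental cells by seventy-two. Reading the early result as absence of the target would overstate Nrf2 dependence, and might wrongly exclude low-expressing tumours. Laboratories report mixed results on activation, so this outcome is possible and has to be checked.

An early null would not reveal the mechanism, even with elevated starting peroxidation and room for the signal to climb. Glutathione values could neither confirm nor dismiss a delay, since live cells can reduce Pt(IV) through protein cysteines.

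The group should add 3 µM free cisplatin, alone and with matched ligand, to bypass reduction. At perhaps four, twelve and twenty-four hours, they should measure total platinum in each genotype for uptake, and divide DNA-bound platinum by that total for release. A lower fraction in the knockout at similar uptake would indicate impaired activation. Only comparable uptake and release would justify attributing the missing response to the missing target.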